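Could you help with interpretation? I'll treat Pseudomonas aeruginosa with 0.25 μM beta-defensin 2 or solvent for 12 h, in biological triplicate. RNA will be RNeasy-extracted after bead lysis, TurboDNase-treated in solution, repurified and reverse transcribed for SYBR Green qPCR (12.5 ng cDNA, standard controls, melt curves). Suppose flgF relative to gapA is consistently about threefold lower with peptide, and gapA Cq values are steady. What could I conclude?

Let's follow the sample from culture to Cq, remembering that threefold is about 1.6 cycles. The solvent could affect metabolism, but both arms receive it. Plastic can adsorb a dilute cationic peptide, but that would weaken the effect. Beads shear nucleic acids, which short amplicons tolerate, and the peptide should lose any grip on RNA in guanidine lysis buffer.

Could genomic DNA survive? It would give the same melt peak as cDNA, so we rely on the no-reverse-transcriptase controls. To create this difference, DNA would have to supply about two thirds of the control flgF signal, while an equal background in both arms would shrink the difference. After a column, DNase in solution and repurification, that much is unlikely. If those controls lag by five cycles or more, DNA contributes roughly 3% at most. Repurification also removes the DNase and its divalent cations, protecting the RNA and the new cDNA.

Could the reference be moving? A threefold rise in gapA would bring its Cq forward by those same 1.6 cycles. We see steady values at equal input, which also argues against unequal degradation or inhibitor carryover.

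With clean controls and comparable amplification efficiencies, we can conclude that 0.25 μM beta-defensin 2 lowers flgF transcript abundance about threefold in the sampled population at 12 h. Since flgF encodes a flagellar rod protein, this is consistent with reduced flagellar gene expression. Whether the effect is direct, and whether cells make fewer flagella or swim less, are separate questions for follow-up.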